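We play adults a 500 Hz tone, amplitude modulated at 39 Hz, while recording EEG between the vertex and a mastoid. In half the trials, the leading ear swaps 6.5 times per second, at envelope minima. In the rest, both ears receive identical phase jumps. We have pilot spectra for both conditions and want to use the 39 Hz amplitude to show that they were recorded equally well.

Start with what reaches the electrode. The envelope drives a steady-state response, A cos(2π·39t). Each swap also evokes a nonsinusoidal waveform, and repeating it creates harmonics at multiples of 6.5 Hz. Because swaps occur every sixth envelope minimum, the sixth harmonic is H cos(2π·39t + φ). No epoch length separates these identical frequencies.

Adding them as vectors gives the measured amplitude:

M = sqrt(A² + H² + 2AH cos φ).

For small H, M − A ≈ H cos φ. Control trials lack this switching term, so equally good recordings can differ. Although isolated phase changes briefly suppress the envelope response, expect a modest increase with switching like this. The overlap is certain, but its role in that increase is untested, and the direction may vary with electrodes or listeners.

The bias vanishes as H approaches zero, and high harmonics fade. Therefore, modulate at 78 Hz, the twelfth harmonic, for a safer check.

In your pilot, inspect 32.5 and 45.5 Hz. If switching peaks there rival the 39 Hz difference between conditions, judge quality from nonharmonic noise bins and rejection rates.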